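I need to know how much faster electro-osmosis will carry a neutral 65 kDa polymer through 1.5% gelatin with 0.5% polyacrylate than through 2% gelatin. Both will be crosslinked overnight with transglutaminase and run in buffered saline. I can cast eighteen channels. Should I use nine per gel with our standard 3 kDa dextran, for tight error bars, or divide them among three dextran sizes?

Your first design measures a ratio with one molecule and applies it to another about twenty times heavier. That works only if the extra bulk changes speed by the same factor in both materials. Networks with identical solids content can have quite different passages, and replication does nothing to shrink the resulting bias.

Here, crosslinked gelatin probably sieves large molecules. Polyacrylate may leave a more open network, in which large molecules keep to the wider, faster routes. Those explanations are unconfirmed, but the risk is that nine replicates would give you a very precise underestimate of the blend's advantage.

Even at 2% polymer, a neutral tracer's mobility can depend on its size, and the anionic additive can reverse the trend. An advantage of about fourfold at 3 kDa can become about twelvefold at 70 kDa. Reports from other labs are mixed, so find out what your own gels do by taking the second design.

Give 3, 10 and 70 kDa dextran three channels each in each gel. Measure resistance R and calculate the field as E = IR/L, for current I and channel length L. Follow each front with the field on, then off for just as long, and take μ = (v_on − v_off)/E. Plot mobility against size, letting each gel have its own slope, and quote the 70 kDa ratio as your estimate for the polymer.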